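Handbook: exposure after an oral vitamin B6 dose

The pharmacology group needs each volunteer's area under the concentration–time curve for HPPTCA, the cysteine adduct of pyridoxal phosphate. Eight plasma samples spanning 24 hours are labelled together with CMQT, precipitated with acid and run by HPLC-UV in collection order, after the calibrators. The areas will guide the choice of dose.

1. Keep acidified samples and calibrators at room temperature for five hours before centrifuging, without neutralizing or removing CMQT. Leftover reagent labels HPPTCA slowly after acidification, so running sooner distorts the curve even though cysteine looks stable.
2. Verify the plateau by reinjecting one preparation hourly and the next day, since this timing comes from one laboratory.
3. Using only plateau measurements, sum (C₁ + C₂) × (t₂ − t₁) / 2 over successive concentrations and collection times. The area then reflects exposure without any bias from unfinished labelling.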